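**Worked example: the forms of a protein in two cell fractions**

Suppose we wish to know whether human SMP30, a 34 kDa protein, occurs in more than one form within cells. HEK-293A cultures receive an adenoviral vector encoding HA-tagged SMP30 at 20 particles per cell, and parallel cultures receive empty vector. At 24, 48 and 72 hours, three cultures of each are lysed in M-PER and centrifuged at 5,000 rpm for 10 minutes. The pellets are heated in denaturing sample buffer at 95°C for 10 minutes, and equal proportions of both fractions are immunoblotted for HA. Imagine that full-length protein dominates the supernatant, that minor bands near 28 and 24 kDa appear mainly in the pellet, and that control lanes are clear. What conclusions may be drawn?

Let's follow the sample. The clear empty-vector lanes tell us that the bands come from the construct, rather than from adenoviral proteins or antibody cross-reaction.

M-PER opens cells but also releases proteases. Could they make both bands? SMP30 is a compact folded protein, the handling is brief, and most available substrate is in the supernatant, where we see few fragments. Cleavage would have to favour pellet material or produce pieces that promptly aggregate. That is possible, but less likely than recovery of poorly soluble forms already present.

Heating can also break Asp–Pro bonds, but ten minutes in ordinary sample buffer usually cleaves very little. Provided we denature both fractions alike, those fragments should follow the full-length protein into the supernatant lane, the opposite of our pattern.

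Finally, the spin collects nuclei, debris and aggregates together, so it identifies no particular compartment.

We can conclude that expressed HA-SMP30 occurs mainly as soluble full-length protein, with two minor, shorter, tag-bearing forms that are preferentially particulate and probably present in the cells. Lysing intact cells directly in hot SDS would confirm that last point. How the forms arise, and whether endogenous SMP30 produces them, remain open.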